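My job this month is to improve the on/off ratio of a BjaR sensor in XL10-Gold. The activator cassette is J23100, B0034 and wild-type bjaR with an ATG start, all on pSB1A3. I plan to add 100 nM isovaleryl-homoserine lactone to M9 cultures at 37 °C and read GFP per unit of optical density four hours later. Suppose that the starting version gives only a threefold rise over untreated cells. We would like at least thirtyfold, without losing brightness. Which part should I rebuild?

I am tempted to protect the strong activator cassette and tinker with the reporter. But BjaR turns on its promoter even without inducer, and this cassette supplies too much of it. Dimming GFP would just shrink both readings together.

So I need weaker bjaR translation. Swapping B0034 for B0033, with the ATG and the GFP cassette as they are, cuts the off signal about ten times and multiplies the on signal by about four. That should clear our target. Why the on signal improves is still an open question, but the design doesn't depend on the answer.

What do I give up? The half-maximal dose goes up around fourfold, which still leaves it far below 100 nM. If we later need trace detection, S107R will lower it about sixfold.

I will compare fluorescence and density for the old and new plasmids at zero, 100 nM and a higher, saturating dose, with a bjaR knockout and reporter-free cells to account for the remaining background. Today I am ordering the B0033 primers.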